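A quick look at a binding gel suggests that more free DNA means a small molecule has made a protein let go. The molecule may instead prevent protein and DNA from precipitating, which also frees DNA and exaggerates the apparent loss of affinity.

Weighing the solids that calcium brings down from a mild seaweed extract likewise exaggerates the yield of alginate, because other substances come down too. In each case, several sources are booked under one name.

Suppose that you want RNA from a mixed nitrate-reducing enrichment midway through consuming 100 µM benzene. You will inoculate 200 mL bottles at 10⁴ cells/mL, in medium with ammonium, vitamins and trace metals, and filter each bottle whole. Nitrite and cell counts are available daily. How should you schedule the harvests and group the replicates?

A schedule based on a communal signal will run ahead of the target process whenever other contributors start sooner.

| Reading | Credited to | Also includes |
|---|---|---|
| Gain in free DNA | Release | Precipitation prevented |
| Pellet mass | Alginate | Other solids |
| Nitrite | Benzene oxidation | Oxidation of other donors |

At ten nitrite per benzene, 0.5 mM looks like the midpoint, yet you could be collecting RNA before degradation begins.

Diluted enrichments can grow and make that much nitrite first, probably on vitamins, and accumulation slows when benzene finally falls. Identically inoculated bottles can also differ by more than a week. Set up spares and uninoculated controls, follow each bottle by gas chromatography, and harvest when about half its benzene has been consumed. Group replicates by that measured stage, whatever their age or density.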